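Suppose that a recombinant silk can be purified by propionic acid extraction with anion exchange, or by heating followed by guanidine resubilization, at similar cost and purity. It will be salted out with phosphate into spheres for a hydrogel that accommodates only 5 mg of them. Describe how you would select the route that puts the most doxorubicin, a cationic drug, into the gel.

A good answer recognises that the choice is made on a precursor, although binding occurs in an assembled product. Processing can change a chain's shape, and probably which charges assembly leaves accessible, so precursors may rank differently from their products.

Favouring the more negative solution here could select heat/guanidine silk and waste capacity. Acid-extracted silk, although less negative beforehand, can produce spheres about twice as negative that bind around 1.7 times as much drug. This is provisional, so selection should rest on testing spheres.

Add one volume of each stock, at equal concentration, to ten of 2 M potassium phosphate, pH 8. Measure sphere zeta potential in 10 mM NaCl. Incubate 1 mg overnight in 1 ml of 25 µg/ml doxorubicin, and select the route whose spheres leave least in the supernatant.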